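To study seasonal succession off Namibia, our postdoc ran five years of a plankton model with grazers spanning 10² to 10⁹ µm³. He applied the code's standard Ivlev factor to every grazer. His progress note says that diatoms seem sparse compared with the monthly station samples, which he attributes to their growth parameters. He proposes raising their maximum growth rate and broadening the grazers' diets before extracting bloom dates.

I would postpone both adjustments. The common Ivlev factor relaxes grazing at the same food concentration for flagellates and copepods alike. That probably shelters picoplankton, which are already superior at taking up scarce nutrients, so even fast-growing diatoms can finish last. Broader diets are unlikely to change this, and faster growth could merely mask it.

The priority is a feeding threshold that climbs with grazer size. Use 0.012·V^0.27 mmol C/m³, with V in µm³, which spans roughly 0.04 to 3 across his grazers. Let X be the amount by which summed, preference-weighted prey exceeds that threshold, or zero otherwise. Multiply the maximum ingestion rate by X/(X + k) and by 1 − exp(−ΛX), where k is the half-saturation constant and Λ = 1 m³/mmol C. Split this intake among the prey.

With everything else frozen, he should compare coefficients of 0.012 and 0.025 with a uniform threshold. The scaling remains provisional, so he should judge each against station composition, succession and zooplankton carbon relative to phytoplankton carbon. Good chlorophyll would not establish that the right groups are blooming.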